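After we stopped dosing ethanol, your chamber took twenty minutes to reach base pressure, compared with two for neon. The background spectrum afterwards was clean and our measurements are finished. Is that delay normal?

Yes, that's normal. Ethanol sticks to the chamber walls and dosing line and desorbs slowly, whereas neon barely sticks and pumps straight away. Since you got back to base pressure and the background spectrum was clean, there's no sign of contamination and no need for a bake.

If you haven't already, close off the ethanol reservoir and pump out the dosing line so the next user doesn't get a puff of leftover vapour. For future runs, allow about half an hour after ethanol before switching samples.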